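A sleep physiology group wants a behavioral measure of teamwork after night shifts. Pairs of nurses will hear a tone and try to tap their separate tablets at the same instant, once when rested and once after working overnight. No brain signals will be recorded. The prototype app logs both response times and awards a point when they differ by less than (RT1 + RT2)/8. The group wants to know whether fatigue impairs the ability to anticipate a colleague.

**Question 1. Would fewer points after a night shift demonstrate poorer anticipation?**

It would not. People who simply tap as fast as possible produce similar times. At around 0.3 s the app allows a 75 ms gap, enough for two alert nurses to win most rounds without considering each other. Fatigue could lower their score just by making reactions more variable.

**Question 2. How should the app and briefing change?**

The margin should narrow smoothly for quick taps. Record each RT in seconds from tone onset. For an RT under 1.6 s, use A = (exp(RT) − 1)/2.5, and for any other use A = RT. Give a point when |RT1 − RT2| < (A1 + A2)/8. The allowance at 0.3 s is now 35 ms, and the two pieces nearly meet, so nobody feels a cutoff. Leave the gap untransformed, or it will shrink along with the margin.

Make room for deliberate timing with a 5 s planning period and a 6 s timeout. Deduct points for premature or missing taps. Ask the nurses to tap at the same moment, to consider their pace before each round, and to bear in mind that fast responses make the task harder. Disclose neither the equation nor the breakpoint.

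**Question 3. How can the group tell whether the change works?**

It needs its own pilot, because the evidence is slight and findings vary across labs. Have some pairs race and others try to coordinate. Racing will still earn points, but if it earns as many, tighten the fast margins while keeping the curve nearly continuous.

Inspect RT distributions and raw gaps too, since waiting widens the margin without necessarily improving timing. Rescore combinations of nurses who never played together, whom real partners should beat. Finally, counterbalance the rested and tired sessions, because performance may change with practice.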